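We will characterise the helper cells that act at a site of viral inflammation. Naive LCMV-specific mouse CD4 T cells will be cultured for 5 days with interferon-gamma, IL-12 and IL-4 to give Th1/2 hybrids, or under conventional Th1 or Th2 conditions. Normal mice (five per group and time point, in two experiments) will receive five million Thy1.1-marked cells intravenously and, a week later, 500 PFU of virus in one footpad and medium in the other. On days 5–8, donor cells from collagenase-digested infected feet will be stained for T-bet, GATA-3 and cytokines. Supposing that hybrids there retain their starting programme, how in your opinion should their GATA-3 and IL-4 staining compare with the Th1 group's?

The first thing I would weigh is whether the foot gives you a selected sample. If roughly a tenth of the five million cells engraft, you have about 500,000 donors before expansion, while a foot might yield only thousands to tens of thousands. Recruitment could favour cells rich in T-bet and CXCR3. However, hybrids express T-bet and GATA-3 within the same cell, so selecting for Th1-like homing need not remove GATA-3. To erase the difference, the recruits would have to be almost entirely GATA-3-low, contrary to your supposition. Selection limits what you can say about the whole transferred population, but your question concerns cells at the site.

I would also consider whether antigen runs out. Your donors outnumber the host's roughly hundred naive precursors for that epitope by thousands to one, so competition may reduce expansion per cell. But 500 PFU is a replicating inoculum, and LCMV clearance depends mainly on CD8 cells, whose response peaks around day 8. Antigen and inflammation should therefore overlap your sampling window well enough to recruit donors.

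Finally, cytokine staining works on a much shorter timescale than transcription factor staining. GATA-3 protein should survive an hour or so of digestion, whereas IL-4 is made in bursts and promptly secreted. The usual four to five hours of restimulation with GP61 peptide and presenting cells, or PMA and ionomycin, with brefeldin A, will reveal the capacity to make it.

I would expect the hybrids to stain higher than the Th1 group for both markers. GATA-3 should shift as a whole population, perhaps roughly two- to threefold, in cells that remain T-bet-positive, while probably staying below its level in unconverted Th2 cells. After restimulation, a minority of hybrids should make IL-4, some together with interferon-gamma, while Th1 donors remain near background. GATA-3 will probably give the cleaner distinction.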